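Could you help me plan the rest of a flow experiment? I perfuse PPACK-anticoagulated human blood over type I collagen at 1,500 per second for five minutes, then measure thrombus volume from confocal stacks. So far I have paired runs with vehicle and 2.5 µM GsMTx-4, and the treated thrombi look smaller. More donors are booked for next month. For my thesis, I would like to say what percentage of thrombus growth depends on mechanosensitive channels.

Thrombi in whole blood owe part of their volume to P2X1, an ATP-gated channel that ectonucleotidases keep responsive. Your GsMTx-4 dose cuts P2X1 calcium responses by about 40%, so your current comparison can overstate the mechanosensitive share.

First, confirm that 1 µM NF449 abolishes the response to 10 µM α,β-methylene ATP in Fura-2-loaded washed platelets, with external calcium and 0.32 U/mL apyrase. Test your GsMTx-4 there too.

Then divide each new donation into four solvent-matched arms: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and both drugs (NG). The comparison that matters is NG against N, because P2X1 is blocked in both.

For each donor, calculate 100 × (1 − NG/N), the percentage lost with P2X1 blocked. Also give 100 × (N − NG)/C, that loss relative to untreated volume. If N matches C, check for desensitised P2X1 or failed NF449.

In your thesis, call this the P2X1-independent, GsMTx-4-sensitive component. Assigning it to Piezo1 would take genetic evidence.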